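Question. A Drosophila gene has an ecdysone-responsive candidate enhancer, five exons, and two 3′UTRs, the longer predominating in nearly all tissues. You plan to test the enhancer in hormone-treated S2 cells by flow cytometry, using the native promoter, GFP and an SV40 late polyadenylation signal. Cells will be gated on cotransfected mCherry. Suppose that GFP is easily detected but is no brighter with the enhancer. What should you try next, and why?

Model answer. Poor delivery would be most people's first thought, but gating on mCherry restricts the analysis to transfected cells.

A better lead is that the construct hands one stage of expression to a highly efficient foreign element. Overall yield is the amount entering a stage multiplied by the fraction getting through. Once that fraction is near one, a regulator that works by increasing it can no longer change the yield.

Here the stage is cleavage and polyadenylation. Dominance of the long UTR suggests that many transcripts escape the proximal site, whereas few should escape SV40. Unchanged GFP therefore shows no detectable transcriptional enhancement, but rejecting the enhancer could mean overlooking a regulator of isoform choice.

An enhancer can increase mature mRNA purely by promoting cleavage at a weak site. This rests on a few human examples, so in flies it is a hypothesis to check. Keep the native promoter and original plasmids, and add a pair, with and without the enhancer, in which about 100 bp surrounding the proximal site takes the place of SV40. Compare all four at equal molarity. If the hypothesis is right, the enhancer should brighten the new reporter. It should also lower the ratio of downstream RNA to GFP RNA, measured using linearized plasmids, DNase treatment and random priming. Then perturb the chromosomal enhancer and quantify long-isoform and total mRNA, with and without ecdysone.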